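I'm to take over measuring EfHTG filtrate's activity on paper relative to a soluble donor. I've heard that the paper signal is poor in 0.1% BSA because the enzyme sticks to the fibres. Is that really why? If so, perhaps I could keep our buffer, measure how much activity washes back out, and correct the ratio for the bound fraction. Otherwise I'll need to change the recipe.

Only part of that explanation is known. Less active enzyme washes out after contact with cellulose, and BSA reduces the loss. Sticking might limit the reaction, but the missing enzyme could instead have been inactivated, so recovery gives me neither a bound fraction nor a correction factor.

Changing the recipe works without settling the cause, as percent-level BSA greatly raises EfHTG's paper activity and barely alters soluble activity. I'll compare 0.1% with 3% on both donors, adopt the higher range for both once my batch shows the rise, and label each ratio with its BSA concentration.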